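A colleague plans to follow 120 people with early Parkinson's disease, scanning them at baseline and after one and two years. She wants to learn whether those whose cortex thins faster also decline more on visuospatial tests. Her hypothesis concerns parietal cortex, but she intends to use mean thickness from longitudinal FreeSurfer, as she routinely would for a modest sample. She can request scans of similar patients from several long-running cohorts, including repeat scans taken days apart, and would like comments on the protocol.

The longitudinal stream should stay, but the outcome and duration both need justification. In healthy, mostly older adults, change in mean thickness is only about as reliable as change in a typical region, and two-year structural slopes average a reliability near 0.25. At that level, a true correlation with test decline would appear about half its size, even with perfect tests. She could lose her parietal detail and still be underpowered.

Patients may differ in both the spread of their slopes and their scan error, so she should calculate reliability from the patient cohorts before counting on averaging. Borrowing a published ranking of regions won't do, since rankings carry over poorly.

1. Process the patient scans with her own pipeline, extracting parietal and mean thickness.
2. Keep patients with at least four scans covering more than four years, and fit individual slopes in percent per year.
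3. Adjust the slopes for age, sex, cohort and scanner, and call their variance S. Residual noise inflates it somewhat, while dropout of the sickest patients can reduce it.
4. Calculate percentage differences between the repeat scans taken days apart. Half their variance is E.
5. Calculate T by summing the squared deviations of the planned scan times from their mean. Her schedule gives 2, whereas years 0, 3 and 6 give 18.
6. Compute S/(S + E/T) for both measures under each schedule, treating change as linear and errors as independent. Multiply the expected correlation by the square root of this reliability when calculating power.

Duration is likely to matter most, since the six-year schedule cuts slope error variance ninefold without adding a scan.

If parietal thickness gives adequate power at two years, she should use it and keep her dates. If only mean thickness does, she can use it provided a whole-cortex question is the one she wants answered. Otherwise, she should keep the parietal outcome and extend follow-up, aiming for six to eight years.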